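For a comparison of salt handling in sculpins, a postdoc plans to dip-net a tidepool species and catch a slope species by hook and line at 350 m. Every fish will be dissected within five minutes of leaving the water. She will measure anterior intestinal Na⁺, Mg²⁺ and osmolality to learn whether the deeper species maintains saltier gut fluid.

The dissection delay is standardized, but only one species undergoes a long ascent, so species and capture are confounded. The difference at stake is large. Blackbelly rosefish reeled from similar depths arrive with anterior Na⁺ more than three times that of recovered fish, osmolality higher by about half, and lower Mg²⁺. Seawater entry is the best current guess at the cause. It is unknown whether sculpins respond this way, but if they do, it could create the very contrast she is seeking.

The main revision is to recover both species at their own habitat temperatures, allowing weeks with daily water changes, and to sample in stages until values hold steady. Immediate samples should be retained for comparison.

She should also sample equally fasted, recovered slope fish either undisturbed or just after a tow matching the ascent's duration and warming, with a non-absorbed tracer in the water throughout. More tracer and Na⁺ with less Mg²⁺ would implicate capture. No change would leave feeding, pressure and decompression in play, and neither dataset could be called the wild baseline.

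I recommend proceeding with recovered fish as the basis of the species comparison.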